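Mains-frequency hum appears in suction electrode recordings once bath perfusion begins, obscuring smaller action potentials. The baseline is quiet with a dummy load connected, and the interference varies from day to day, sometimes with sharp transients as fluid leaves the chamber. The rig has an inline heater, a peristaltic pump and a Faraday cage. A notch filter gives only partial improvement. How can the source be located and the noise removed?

The likeliest cause is the perfusion fluid carrying mains pickup into the cage, with intermittent outflow causing the transients.

With the notch off and saline in the bath, unplug the heater, then the pump, then clamp each line with flow stopped. If the heater is responsible, ground its casing or use a linear DC supply. If the pump or tubing is, add drip chambers to both lines, or switch to gravity feed. Use a bevelled outlet for steady suction and keep the waste line above the collected liquid.

If hum persists, rechloride the reference, place it beside the recording tip and improve the nerve seal. Ground everything to one point, and clean away leaks and salt crusts, which often explain daily variation. A Hum Bug can remove any steady remainder.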